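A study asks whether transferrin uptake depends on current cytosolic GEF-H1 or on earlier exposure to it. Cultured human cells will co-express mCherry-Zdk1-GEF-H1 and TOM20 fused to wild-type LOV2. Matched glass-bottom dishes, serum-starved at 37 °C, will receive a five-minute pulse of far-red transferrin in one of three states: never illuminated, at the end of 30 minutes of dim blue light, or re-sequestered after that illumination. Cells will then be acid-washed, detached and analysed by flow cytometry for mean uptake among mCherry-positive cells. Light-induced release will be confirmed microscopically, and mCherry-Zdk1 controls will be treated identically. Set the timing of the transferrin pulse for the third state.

Wild-type LOV2 returns to its dark state with a half-time of roughly a minute or less at 37 °C, which tempts me to allow five minutes of darkness and add transferrin. A short wait is valuable, because any memory of GEF-H1 exposure may be fading throughout it.

But that half-time describes the photochemistry of the LOV domain. It predicts recapture when the released cargo diffuses freely and is available as soon as the trap resets, as I would expect for mCherry-Zdk1 after a brief flash. GEF-H1 binds microtubules and other partners, and here it has 30 minutes to settle onto them. Its return to mitochondria may therefore depend on how quickly it leaves those sites. That reservoir could keep feeding the cytosol after LOV2 has recovered. I cannot tell from the design whether the delay would be seconds or many minutes.

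This risk bears directly on the question. If uptake remains altered in the third state, leftover GEF-H1 would look exactly like a memory of earlier exposure. The mCherry-Zdk1 dishes control for blue light and handling, but lack the binding that could slow recapture. Confirming release says nothing about return, and flow cytometry measures total mCherry wherever it sits. Recovery during the pulse would not be enough either, since transferrin internalized in the first minutes counts towards the result.

Simply waiting an hour would make recapture more likely, but could erase a real memory. The interval needs to come from this fusion, and the planned microscopy can supply it by continuing after the full 30 minutes of illumination. I would follow non-mitochondrial mCherry in starved cells at 37 °C, across the expression range to be gated, using excitation that does not activate LOV2.

Start the five-minute pulse, still in darkness, at the earliest time that signal has returned to its pre-illumination baseline within measurement error. If that takes three minutes, use three, and if it takes twenty, use twenty. If it plateaus above baseline, treat the state as partial recapture and do not interpret persistent uptake changes as memory.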